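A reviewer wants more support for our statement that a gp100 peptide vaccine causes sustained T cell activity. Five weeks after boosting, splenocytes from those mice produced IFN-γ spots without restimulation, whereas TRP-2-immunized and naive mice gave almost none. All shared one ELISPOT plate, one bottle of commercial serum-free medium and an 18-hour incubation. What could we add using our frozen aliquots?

Test whether that bottle supplied the stimulus. Commercial serum-free media can contain proteins, and cells primed by one vaccine may react to them while other groups stay silent. Sharing a plate does not control for this.

Divide each aliquot, from all groups, between the original medium and RMPI with 2 mM glutamine, 0.1 mM nonessential amino acids, and standard pyruvate and penicillin-streptomycin. Omit serum, albumin and substitutes, since splenocytes can manage an 18-hour assay without them. Repeating the original medium controls for freezing. In both, plate 400,000 cells with no peptide, irrelevant peptide or matching peptide at 20 µg/mL. Compare backgrounds and matching-minus-no-peptide counts within each mouse.

If the spontaneous spots return only in the commercial medium and recall survives in RPMI, withdraw the claim and present RPMI results for everyone. If everything fades, check viability and a positive control. Spots persisting in both media strengthen your interpretation without proving it. This artifact is only sparsely documented, so show the reviewer the paired results either way.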